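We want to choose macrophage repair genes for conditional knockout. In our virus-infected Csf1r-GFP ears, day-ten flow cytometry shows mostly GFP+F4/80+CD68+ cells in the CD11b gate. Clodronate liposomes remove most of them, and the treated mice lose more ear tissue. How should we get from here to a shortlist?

A shortlist drawn up now could target the wrong cells. Late in skin infection, Ly6G+ cells that are unlikely to come from monocytes can carry all three markers, look mononuclear and limit tissue loss. Clodronate can deplete them too.

First stain for Ly6C and Ly6G (1A8), and count Ly6C+Ly6G− and Ly6C+Ly6G+ cells with and without clodronate. Compare tissue loss after anti-Ly6G and isotype treatment, and ideally examine CX3CR1 in separate reporter mice. Choose your genes and Cre driver once you know which population protects the ear.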